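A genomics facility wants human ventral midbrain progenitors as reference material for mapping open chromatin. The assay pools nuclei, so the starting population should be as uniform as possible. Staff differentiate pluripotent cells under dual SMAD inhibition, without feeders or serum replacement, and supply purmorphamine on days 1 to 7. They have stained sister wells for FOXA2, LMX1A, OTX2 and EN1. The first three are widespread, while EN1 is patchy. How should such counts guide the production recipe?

Start from what a count records. A nucleus scores positive once its signal crosses a threshold, and further development cannot make it count twice.

FOXA2, LMX1A and OTX2 cross that threshold in most cells before midbrain identity is complete. Their percentages can therefore be identical in partly and fully patterned cultures. It follows that widespread FOXA2 cannot establish that added Hedgehog agonist is dispensable.

EN1 can still respond, rising markedly when purmorphamine continues. The informative quantity is thus:

P = EN1/LMX1A double-positive nuclei ÷ all nuclei.

Bulk RNA cannot replace P, because it also rises when the same cells express more. And since P climbs with culture age, schedules must share a harvest day. These constraints give the procedure.

1. Establish a common background of Neurobasal with B27, adding 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021 on day 0. Tune CHIR for a modest OTX2 transcript dip without GBX2 induction. End SB431542 on day 5.
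2. Introduce 100 ng/mL SHH and 2 µM purmorphamine on day 1, then 100 ng/mL FGF8b on day 9. Increase CHIR to 7 µM on day 11. Carry these through day 16.
3. In matched wells, change only purmorphamine, ending it on day 7.
4. Calculate P(continuous) − P(withdrawn) within each of at least three differentiations. A consistently positive difference, with FOXA2 and OTX2 preserved, favors continuous treatment.
5. Then vary harvest day and the CHIR increase individually.
6. Because EN1 also labels anterior hindbrain, require OTX2 co-expression with little GBX2 or KROX20. Mature a sample to verify EN1 and FOXA2 in TH-positive neurons.

This reasoning supplies no mechanism, and the effect has little replication, so the facility's own differences should decide. They may change without SHH, FGF8 or the CHIR increase, and may approach zero where an early WNT boost already produces abundant EN1.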